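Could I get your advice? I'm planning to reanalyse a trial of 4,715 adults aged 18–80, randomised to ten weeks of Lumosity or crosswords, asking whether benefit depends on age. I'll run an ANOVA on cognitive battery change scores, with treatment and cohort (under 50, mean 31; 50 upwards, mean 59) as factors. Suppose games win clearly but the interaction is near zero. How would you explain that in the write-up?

A clear treatment effect with an interaction near zero means the advantage of games over crosswords is about the same in both cohorts. Any overall difference in how much younger and older people improve belongs to the cohort effect, which is a separate matter.

I do wonder whether splitting at 50 could be hiding an age dependence. But your cohort means are 28 years apart, so if benefit rose or fell steadily with age by a useful amount, the groups would differ, and 4,715 people give you a good chance of seeing it. To vanish, the pattern would have to cancel out across the split or be confined to a thin slice, such as people in their late seventies. With a mean of 59 in the older group, there will be few of those, and a peculiarity among them wouldn't alter what you can say about the two cohorts. I'd keep the analysis.

I would give the games-minus-crosswords difference for each cohort, then the interaction with its confidence interval, since that shows how large an age difference you can exclude. You don't need a special mechanism to explain the similarity, as practice can help at both ages even if starting levels differ.

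I'd write: "Lumosity training improved battery scores more than crosswords did. The advantage was similar in adults aged 18–49 and 50–80, with no evidence that it depended on age cohort."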